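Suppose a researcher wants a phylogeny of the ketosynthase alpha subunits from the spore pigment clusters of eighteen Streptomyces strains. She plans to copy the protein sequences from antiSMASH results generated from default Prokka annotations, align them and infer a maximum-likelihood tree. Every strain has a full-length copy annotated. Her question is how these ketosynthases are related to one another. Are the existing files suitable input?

The answer follows from how a protein reaches those files. First, Prokka predicts RNAs and uses Prodigal to find coding sequences. Second, it discards coding sequences that overlap a predicted RNA on either strand. Third, antiSMASH reads the survivors and reports the clusters they form.

The second step removes whole genes, so a gene can be in the DNA and missing from the report. That matters when the question is which genes related clusters contain. For such a comparison, one gives antiSMASH unannotated DNA for every strain and lets it call the genes.

However, the same step does not edit the genes it keeps. All eighteen ketosynthases are annotated at full length, so all passed through it. The tree depends only on their aligned residues, and omitting a neighbouring gene cannot change those. No inference here rests on an absence, and there is no need to call the genes again.

She should extract the eighteen proteins from the existing results, align them, inspect the alignment as usual and build the tree.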